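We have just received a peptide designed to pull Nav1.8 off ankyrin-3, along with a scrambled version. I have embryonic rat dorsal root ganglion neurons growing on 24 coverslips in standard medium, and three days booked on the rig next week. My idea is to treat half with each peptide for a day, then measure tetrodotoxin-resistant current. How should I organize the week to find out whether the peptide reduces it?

Add a cAMP stimulation step, or you could discard a working peptide. Breaking this interaction measurably lowers conductance in sensitized or injured neurons, and yours are resting.

1. Allocate eight coverslips per peptide to stimulation and four per peptide to vehicle, spread across days.
2. Start each peptide 24 hours before recording, at a dose that stimulated cells tolerate.
3. As each coverslip's turn comes, give it vehicle or 250 µM 8-Br-cAMP for 30 minutes at 37°C, then patch promptly. Stagger the incubations because sensitization may fade.
4. Alternate treatments, recording small neurons in 500 nM tetrodotoxin, and calculate conductance as peak current density/(Vtest − Vrev).
5. Verify that stimulation boosts the scramble cells. Spare coverslips recorded without tetrodotoxin give the clearest check, because total conductance can roughly double.

Your deciding comparison is stimulated peptide against stimulated scramble. Budget 16 × (SD/difference)² cells per group, using your own pilot estimates because existing evidence is sparse. Expect no decrease with vehicle, and investigate toxicity or direct block if you see one.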